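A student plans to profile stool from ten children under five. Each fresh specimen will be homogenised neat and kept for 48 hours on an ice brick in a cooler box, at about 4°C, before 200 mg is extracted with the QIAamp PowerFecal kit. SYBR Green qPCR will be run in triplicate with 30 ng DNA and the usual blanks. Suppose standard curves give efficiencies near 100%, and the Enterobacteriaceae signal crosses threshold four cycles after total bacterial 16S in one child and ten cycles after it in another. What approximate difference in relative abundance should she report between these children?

I'll follow the bacteria from the fresh stool onwards. Homogenising spreads them evenly and discards nothing, so 200 mg should be representative. In the cooler, could they multiply or die? Enterobacteriaceae tolerate oxygen and can bloom in warm stool, but most barely grow at 4°C. Some anaerobes will die, yet their DNA largely stays in the specimen and is still counted. Creating or erasing a six-cycle difference would take about six extra doublings in one specimen, which is implausible in two cold days.

At extraction, some tough Gram-positive cells stay unbroken and some DNA stays in the pellet or column. Bead beating limits the first loss, and the second affects both targets alike, so it cancels. In the qPCR, both assays sample the same extract and double each cycle. They count gene copies, which vary per cell, so I would express the result in those terms.

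Four cycles gives me 1/16, or about 6% of total 16S signal, and ten gives 1/1,024, or about 0.1%. Any constant offset between the assays cancels when I compare children. She should report roughly 64-fold higher relative abundance of Enterobacteriaceae in the first child.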